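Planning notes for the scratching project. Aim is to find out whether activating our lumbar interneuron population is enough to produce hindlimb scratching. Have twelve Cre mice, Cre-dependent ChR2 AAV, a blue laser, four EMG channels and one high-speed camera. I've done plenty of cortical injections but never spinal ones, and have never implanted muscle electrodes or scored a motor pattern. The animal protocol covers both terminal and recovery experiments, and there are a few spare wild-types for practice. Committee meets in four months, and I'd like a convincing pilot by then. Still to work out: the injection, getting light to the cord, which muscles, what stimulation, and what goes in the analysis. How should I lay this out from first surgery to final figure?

I'll aim for a terminal pilot first, with awake recordings as a bonus. In month one, I'll get a spinal surgeon's help practicing dye injections and EMG on the wild-types, and record chloroquine-evoked scratching (200 µg intradermally at the nape) as my reference. Paired fine wires go in tibialis anterior, gastrocnemius, vastus lateralis and semitendinosus.

Early in month two, I'll inject two Cre mice, checking expression at three weeks before injecting seven more with ChR2 and three with a fluorophore control. The lumbar enlargement lies under roughly vertebrae T12 to L1. I'll clamp the spine and make two or three unilateral injections of 150 to 250 nl at 50 nl/min, at my population's depth.

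Recordings follow three to four weeks later, with a 200 µm fiber over the exposed cord. I'll try 5 to 10 ms pulses at 5 to 40 Hz and 1 to 10 mW for five seconds, a minute apart, with a sync LED in the camera's view. Anesthesia can suppress scratching, so a negative result means moving to awake mice with vertebra-mounted ferrules.

The figure will show expression, video frames, EMG beside natural scratching, and response probability, cycle frequency and flexor-extensor phase per mouse. What will convince the committee is alternation with its own rhythm, independent of pulse rate and absent in controls.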